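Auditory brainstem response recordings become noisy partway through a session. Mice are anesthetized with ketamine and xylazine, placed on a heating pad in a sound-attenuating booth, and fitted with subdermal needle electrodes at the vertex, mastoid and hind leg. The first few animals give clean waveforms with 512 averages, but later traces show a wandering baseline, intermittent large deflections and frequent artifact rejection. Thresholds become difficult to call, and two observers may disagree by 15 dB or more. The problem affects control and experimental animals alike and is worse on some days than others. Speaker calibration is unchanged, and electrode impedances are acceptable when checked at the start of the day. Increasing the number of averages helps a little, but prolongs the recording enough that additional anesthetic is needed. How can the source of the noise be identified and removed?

The likeliest source is muscle activity from lightening anesthesia, especially if later mice are injected in batches or wait longer before recording. Deteriorating electrode contact comes next, followed by temperature and electrical interference. When the noise next appears, watch the raw, unaveraged signal and work through these checks.

1. Check anesthetic depth. Bursts of activity with whisker movement or a toe pinch response indicate a light animal. Induce each mouse just before recording, typically with 100 mg/kg ketamine and 10 mg/kg xylazine, and expect 30 to 45 useful minutes. Top up with about a third of the ketamine dose alone, as your protocol allows. Quieting within minutes confirms the cause.

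2. Measure impedance again. Needles become fouled and blunt with successive animals, which fits both the drifting baseline and the clean early recordings. Aim for under about 3 kΩ, matched within 1 kΩ. If fresh needles cure it, clean them between mice, replace them more often and tape down the leads.

3. Check rectal temperature and breathing. Keep mice near 37 °C from induction onward, since cooling alters the response and pads can drift over the day. For deflections in time with breathing, straighten the neck and move the leads off the chest. For heartbeat artifact, reposition the mastoid needle.

4. Substitute a dummy load, such as the electrodes in saline. Persistent noise implicates the equipment. Unplug the heating pad briefly, because thermostat switching can cause intermittent spikes, and use a circulating water or isothermal pad if it's responsible. Also swap in a charged preamplifier battery, if yours uses one, since it can fade during a session.

If the cause remains unclear, record one mouse first thing and another late, both freshly induced and with new needles. Noise only in the late one points to the rig or building.

Keep 512 averages, filter at about 300 to 3,000 Hz, and collect duplicate traces near threshold. Have blinded observers call the lowest level with a repeatable peak, and retest animals whose thresholds came from noisy traces.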